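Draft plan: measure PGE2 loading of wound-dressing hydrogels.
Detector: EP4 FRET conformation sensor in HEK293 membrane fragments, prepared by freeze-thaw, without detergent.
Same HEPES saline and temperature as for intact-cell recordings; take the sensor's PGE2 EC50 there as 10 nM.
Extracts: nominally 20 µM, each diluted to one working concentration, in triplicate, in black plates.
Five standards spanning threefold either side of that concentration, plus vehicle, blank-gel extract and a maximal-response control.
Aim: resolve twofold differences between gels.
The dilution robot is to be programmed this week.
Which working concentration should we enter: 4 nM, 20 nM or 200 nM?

The 10 nM EC50 belongs to intact cells. If it carried over, a simple binding curve would put 4 nM at 29% of maximal response, 20 nM at 67% and 200 nM at 95%. Halving or doubling either lower concentration would move the signal by roughly 12 to 17 percentage points, against only two to four at 200 nM. On that basis, 4 and 20 nM are about equally good.

But does matching buffer and temperature preserve the EC50? Freeze-thaw fragments lose their membrane potential, ion gradients and cytosolic GTP. Voltage can alter agonist potency at GPCRs, and without GTP, receptors coupled to G protein can settle into a high-affinity state. Avoiding detergent keeps the receptor in its lipids but prevents neither change.

Which way would the curve move? GTP loss favours tighter binding, although the sensor's fluorophores may weaken coupling, and the voltage effect is harder to predict. If the EC50 fell to 2 nM, 20 nM would give 91% and a doubling would add only four points, while 4 nM would remain useful. That favours the lowest option, but ligand depletion by a concentrated membrane suspension could push the apparent midpoint upward.

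Would the planned controls cover this? Blank-gel extract addresses optical interference, and the standards and maximal response would expose saturation. However, they would do so only after the extracts had been diluted, and a ninefold range lying on a plateau would not locate the midpoint. One preliminary plate would.

Enter 4 nM provisionally, and before finalizing the program, run one PGE2 curve from about 0.03 nM to 1 µM on the actual fragments at the intended amount per well. Keep 4 nM if the apparent EC50 is below about 9 nM, switch to 20 nM if it lies between 9 and 60 nM, and use 200 nM only if it is higher.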